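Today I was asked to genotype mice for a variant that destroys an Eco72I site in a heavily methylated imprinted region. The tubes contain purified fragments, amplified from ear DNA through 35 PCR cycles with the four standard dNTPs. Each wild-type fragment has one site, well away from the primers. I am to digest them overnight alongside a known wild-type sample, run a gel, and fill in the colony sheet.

Could methylation confuse these calls? It would matter if the molecules being digested carried it. A site methylated on just one strand is cut very roughly halfway by Eco72I at 1.8 units per pmol over 16 hours, which could mimic a heterozygote. But these are PCR products made with ordinary nucleotides, so essentially none carry methylation. I need no methylated standards. I will confirm that the wild-type control cuts completely, then call fully cut samples wild type, uncut samples homozygous variant, and those with both patterns heterozygous.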